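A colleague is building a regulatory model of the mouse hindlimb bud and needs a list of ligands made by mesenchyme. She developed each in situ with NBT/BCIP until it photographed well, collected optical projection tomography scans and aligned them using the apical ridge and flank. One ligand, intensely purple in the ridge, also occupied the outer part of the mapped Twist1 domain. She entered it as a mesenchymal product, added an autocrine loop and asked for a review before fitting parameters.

Section the embryos stained for that ligand before keeping the loop, and look for transcript below the epithelium. The mesenchymal source currently rests on the least trustworthy part of the map.

Heavy precipitate masks the autofluorescence that outlines the ridge, so the alignment lacked a guide just where this ligand is expressed. One might expect landmarks set too deep to push the signal outward, which would make any overlap look convincing. In practice, ridge signal lands in the mesenchyme. A purely epithelial ligand could therefore produce this map, and the model would mistake signalling between tissues for self-stimulation. Averaging more dark embryos would preserve the error.

For better input, repeat the stain with a peroxidase-linked antibody and fluorescent tyramide, leaving out glutaraldehyde. Map a known ridge-only marker against a mesenchyme-only marker in the same way, and regard any overlap of comparable depth as unresolved. Even fluorescent maps cannot reliably distinguish these adjoining layers, so take the model's tissue assignments from sections or double labelling. The existing scans remain useful for broad domains.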